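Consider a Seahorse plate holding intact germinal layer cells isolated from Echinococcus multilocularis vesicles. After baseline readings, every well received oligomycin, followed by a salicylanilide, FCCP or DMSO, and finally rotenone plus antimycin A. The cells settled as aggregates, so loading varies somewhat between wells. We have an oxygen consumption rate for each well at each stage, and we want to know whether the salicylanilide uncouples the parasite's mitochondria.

Let B and A be the rates just before and after the compound, and R the final rate. The conventional increase, (A − B)/(B − R), assumes R is non-mitochondrial. Yet these cells can respond to uncouplers while ignoring rotenone plus antimycin A. R then approaches B, and the denominator collapses.

Only one laboratory reports this, so check inhibitors against vehicle, using stocks verified on mammalian cells. If nothing falls, discard R and calculate **(A − B)/B**, which also cancels loading. A rise exceeding DMSO's supports uncoupling when TMRE staining confirms lost membrane potential.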